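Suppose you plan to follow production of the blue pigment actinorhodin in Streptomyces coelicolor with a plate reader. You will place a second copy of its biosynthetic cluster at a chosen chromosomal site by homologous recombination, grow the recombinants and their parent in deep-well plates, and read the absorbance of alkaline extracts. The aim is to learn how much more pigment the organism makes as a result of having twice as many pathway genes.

The recombinant differs from its parent in two ways. It has more copies of the cluster, and it has a copy in new surroundings. Comparing the two strains measures these changes together, however precise the readings. In some streptomycetes, an integrated cluster gives the full gain even when the native biosynthetic genes are gone. In others it merely replaces them. Laboratories report different outcomes, so test your own strain with a control whose only cluster is the integrated one.

1. Clone the cluster from the parent you will use, so that the added and native versions match.
2. In a separate derivative, delete from the native locus everything the construct carries, including regulatory and export genes. Confirm that actinorhodin production stops.
3. Insert the construct at the chosen site in this deletion strain to make the relocated strain, R.
4. Insert it at the same site in the parent to make the two-copy strain, D. Insert only the vector portion in the parent to make E.
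5. Verify copy number by qPCR and location by junction PCR. R must have exactly one copy.
6. Grow several independent clones of each type beside the parent. Convert absorbance to titer and compare the whole distributions, rather than the darkest wells.

Now divide the total gain into two parts:

D − E = (R − E) + (D − R)

The first term is the gain from the relocated construct, and the second is the gain from keeping the native copy.

If R matches D and both exceed E, report that one relocated copy suffices, although precursor supply could be limiting both. Attribute that gain to position only after excluding sequence differences and leftover genes. If R falls between E and D, report that relocation and dosage both appear to contribute. If R matches E and D is higher, credit the additional pigment to gene dosage.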